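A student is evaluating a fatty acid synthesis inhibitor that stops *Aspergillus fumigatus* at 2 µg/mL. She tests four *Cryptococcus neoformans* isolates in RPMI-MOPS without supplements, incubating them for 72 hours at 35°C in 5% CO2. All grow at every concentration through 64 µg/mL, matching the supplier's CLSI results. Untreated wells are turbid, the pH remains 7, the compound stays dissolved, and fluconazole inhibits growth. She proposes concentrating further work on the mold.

**1. How does a row of uniformly cloudy wells arise, and when can it mislead?**

It arises when no tested concentration prevents growth under the conditions provided. For *C. neoformans* and compounds that disturb membrane lipids, it can mislead if incubation took place only in ordinary air. The much higher CO2 level in tissue changes the yeast's membranes and can increase its susceptibility, so air results alone leave the question unsettled.

**2. Could that explain this student's result?**

No, because her plates were already in 5% CO2. Any sensitivity that depends on that gas had the opportunity to appear. The supplier's CLSI results cover ambient air and agree with hers. Her controls grew, the buffer held, and she added no serum or Tween 80 that might have supplied protective fatty acids.

**3. What should she report and do next?**

She should take the readings at face value and record a minimum inhibitory concentration above 64 µg/mL for each isolate, stating the incubation conditions. That is more than 32 times the mold value. She can proceed with *Aspergillus* as proposed, without further atmosphere experiments.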